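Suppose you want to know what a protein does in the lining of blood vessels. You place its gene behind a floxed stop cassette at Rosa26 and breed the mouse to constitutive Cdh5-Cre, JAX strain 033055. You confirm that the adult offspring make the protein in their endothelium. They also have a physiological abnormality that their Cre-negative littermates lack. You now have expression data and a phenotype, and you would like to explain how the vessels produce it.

Before you explain it, ask which other cells lost that stop cassette. You may remember the blood lineages, which descend from endothelium. With this strain, you must also expect nearly all the sensory neurons in the lumbar dorsal root and nodose ganglia. Such neurons report on limb position and the state of the internal organs, so disturbing them can affect anything from gait to the heart.

Why would a vascular driver do that? The promoter probably switches on briefly in the embryonic sensory lineage. Cre only has to cut once. An atlas showing no Cdh5 in adult neurons therefore offers no reassurance, and your Cre-negative controls cannot tell you which recombined cell is responsible.

Start by looking. Take several untreated adults, and section their dorsal root ganglia and the ganglia supplying your organ. Score sensory and sympathetic ganglia separately, because stellate neurons are spared. Stain for NeuN, an endothelial marker and your protein or its reporter, then count the fraction of neurons that are positive. Vessels are your positive control, and littermates without the reporter show you the background. If you measure vessels, count only marker-positive tubes, since labeled neurons inflate reporter area.

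Now comes the experiment that matters most. Put the same allele under Tie2-Cre, JAX 008863, which targets endothelium and blood lineages but spares dorsal root ganglion neurons. Confirm endothelial activity in both crosses, and measure the phenotype again. If it appears in both, a vascular explanation gains support. If it appears only when neurons are recombined, they are implicated, although endothelium may still contribute. Adult induction of Cdh5-CreERT2 should offer another comparison, once you have verified it.

Keep in mind that the evidence here is narrow and the embryonic timing is inferred. Other Cdh5 drivers and less easily recombined alleles may differ, which is why you section your own mice.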